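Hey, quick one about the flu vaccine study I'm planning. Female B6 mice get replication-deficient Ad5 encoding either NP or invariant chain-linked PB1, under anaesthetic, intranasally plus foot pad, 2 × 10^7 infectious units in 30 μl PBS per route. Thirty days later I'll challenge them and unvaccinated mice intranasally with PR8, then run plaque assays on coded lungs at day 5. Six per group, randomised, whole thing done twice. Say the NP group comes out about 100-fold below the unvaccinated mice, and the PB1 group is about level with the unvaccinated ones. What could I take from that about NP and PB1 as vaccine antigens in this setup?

The first question is whether the NP effect could come from the vaccination itself. Intranasal adenovirus can leave lung macrophages and other innate defences more responsive for weeks, and unvaccinated mice do not control for that. To explain this result, however, the effect would need to approach 100-fold at day 30. The PB1 mice receive the same backbone, infectious dose, routes and anaesthetic, yet show no reduction, which argues strongly against a large nonspecific effect. The invariant chain cannot account for the protection either, since it is present only in the unprotected group. An irrelevant-antigen vector would be a tidier control, but is unlikely to change the reading.

The second question is how far the PB1 result extends. Unchanged titres could reflect poor expression, weak priming, poor recruitment to the airways or sparse display of PB1 peptides on infected cells. B6 mice also offer only two classical class I molecules, and NP366 is a particularly strong target in this strain. These possibilities affect the explanation and its generality, but leave the practical comparison intact. Day 5 is a sensible time to detect recalled T-cell activity, before the primary response does much to clear virus in the controls, although a later PB1 benefit would be missed.

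The supported conclusion is that the NP vaccine gives substantial, antigen-dependent control of PR8 in the lung, whereas the invariant chain-linked PB1 vaccine gives no detectable control at this dose and time. NP is therefore the better antigen as delivered in this setup. That does not establish that PB1 is non-immunogenic or useless in other MHC backgrounds. Tetramer or peptide-stimulated cytokine staining of lung and spleen cells would show whether PB1 failed to raise a response or raised one that did not reduce virus.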